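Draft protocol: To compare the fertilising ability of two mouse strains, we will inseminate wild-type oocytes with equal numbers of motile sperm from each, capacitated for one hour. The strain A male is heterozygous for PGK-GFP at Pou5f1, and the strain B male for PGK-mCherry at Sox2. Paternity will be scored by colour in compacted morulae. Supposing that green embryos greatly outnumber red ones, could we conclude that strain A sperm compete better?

Comments: The two competitors are being counted through labels housed in different genes. A cassette may take its timing from its insertion site, probably because of the enhancers or chromatin there. Counting at a single moment then favours whichever label starts first.

Here that is green. Even with equal fertilisation, about a quarter of the morulae should be green and almost none red, because B's carriers are still dark. You would award A a victory that it may not have earned.

Despite the shared promoter, a PGK reporter becomes visible around the 8-cell stage at Pou5f1 and only in blastocysts at Sox2, matching each host's strong zygotic transcription. Please revise as follows.

1. Fertilise separate dishes with each male alone, and include noncarrier embryos for background.
2. Image individual embryos through to about E4.5, then genotype them to find the fraction of carriers detected for each locus and stage.
3. Score the competition only when both lines separate cleanly and each single-male dish is about half positive.
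4. Double each colour's count to estimate paternity, since half of each male's offspring are unmarked.
5. Record embryos that arrest before scoring, and leave their paternity unassigned.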